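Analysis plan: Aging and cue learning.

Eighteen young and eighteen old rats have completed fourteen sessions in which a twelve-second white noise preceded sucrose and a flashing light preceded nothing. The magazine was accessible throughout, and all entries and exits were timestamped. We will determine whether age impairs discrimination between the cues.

Magazine records arise from individual, changeable habits of lingering, checking repeatedly or arriving promptly, so time alone misses some learning. We will therefore report entries, percentage time and reversed latency (12 seconds minus latency), scoring inactive trials zero. Within each rat, pooling cues and sessions, we will z-score these trial measures and extract first principal component scores, oriented toward approach. Mixed ANOVAs on cue-by-session means will test age × cue and age × cue × session for all four outcomes. Differences confined to raw measures will suggest altered style. Because validation is limited, we will check scores against each rat's raw curves.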